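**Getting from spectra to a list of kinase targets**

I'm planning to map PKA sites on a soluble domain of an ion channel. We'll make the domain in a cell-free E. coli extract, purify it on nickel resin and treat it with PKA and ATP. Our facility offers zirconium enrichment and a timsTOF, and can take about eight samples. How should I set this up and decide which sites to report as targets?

**Best answer**

Your starting material comes out of a complex biological mixture and goes into a very sensitive detector. In that arrangement, small contributions from production or handling can be read as effects of whatever you added last.

For protein expressed in intact E. coli, this can mean phosphosites that appear intermittently without added kinase. Some groups see them and others don't, and the source hasn't been pinned down. An extract retains many bacterial enzymes, so I would suspect the same and test for it. Otherwise you risk giving PKA more targets than it has.

Spend six samples on one batch of domain, three with PKA plus ATP and three with ATP only. Spike in β-casein, then digest, enrich and search them all alike, running the ATP-only samples first. Ask the facility for normalised peak areas in all six, even where the software made no identification. Report a site as a target only when it is reproducibly higher with PKA, and show its control values alongside.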